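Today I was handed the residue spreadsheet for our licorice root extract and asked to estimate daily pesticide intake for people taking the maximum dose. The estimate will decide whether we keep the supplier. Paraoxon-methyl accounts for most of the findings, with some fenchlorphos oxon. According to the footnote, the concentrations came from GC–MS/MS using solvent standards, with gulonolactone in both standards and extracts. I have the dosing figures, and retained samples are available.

My intake estimates could be half what they should be. I would expect oxons to read high, but these two can be suppressed, possibly by gulonolactone combining with matrix, even though it helps other analytes.

I will provisionally double only these two concentrations. That factor is unverified for licorice, so I need spiked, cleaned extract compared with solvent standards, with and without protectant. If the response is low, I will request standard addition on the retained samples, verified by an independent spike. Those results, undoubled and multiplied by daily dose, will decide the supplier question.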